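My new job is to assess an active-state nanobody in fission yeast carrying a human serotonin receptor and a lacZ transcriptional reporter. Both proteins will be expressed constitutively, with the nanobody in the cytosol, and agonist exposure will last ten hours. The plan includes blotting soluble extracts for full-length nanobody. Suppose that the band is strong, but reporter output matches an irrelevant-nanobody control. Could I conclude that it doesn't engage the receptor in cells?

Failed expression would be everyone's first thought, but a strong soluble band would dispose of that.

What bothers me is using one accumulated signal to judge a binder that is present throughout its target's life. Such a binder can hinder each copy while helping more copies into service, and opposing changes can cancel.

If this nanobody doubled surface receptor and halved signaling per receptor, I would see nothing and abandon a working reagent. I don't know that fission yeast behaves this way. In the established yeast reporter, however, active-state nanobodies can raise the angiotensin receptor's stimulated output twofold to over tenfold at an unchanged baseline, probably because chaperoning beats competition with G protein. With other pairs, inhibition wins.

I therefore can't equate binding with dimming. I'll titrate agonist with both nanobodies, confirm that the reporter is below saturation, and measure surface receptor through an extracellular tag. More surface receptor with unchanged output would suggest cancellation. I'd then test an unrelated receptor for specificity and look for an agonist-affinity shift before deciding whether to keep the nanobody.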